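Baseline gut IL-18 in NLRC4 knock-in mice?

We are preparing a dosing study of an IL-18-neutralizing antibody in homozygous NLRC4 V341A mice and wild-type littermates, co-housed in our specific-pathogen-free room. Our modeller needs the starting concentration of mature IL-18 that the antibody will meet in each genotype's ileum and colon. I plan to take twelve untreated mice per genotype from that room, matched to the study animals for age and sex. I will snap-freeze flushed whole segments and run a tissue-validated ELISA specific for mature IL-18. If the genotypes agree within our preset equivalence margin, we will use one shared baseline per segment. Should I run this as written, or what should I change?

The consequential outcome here is agreement between genotypes, so the test is whether the design could make different concentrations look alike. The obvious candidate is the large epithelial store of pro-IL-18, which would swamp a difference in a total IL-18 assay. A tissue-validated ELISA specific for the mature form answers that. Noise is no stronger an objection, because with equivalence judged on the confidence interval, twelve variable animals would fail to meet the margin rather than pass falsely.

A second possibility is that the mutant inflammasome lacks a microbial trigger in this room, or that co-housing narrows the difference. That would undermine a general claim that V341A leaves IL-18 unchanged. No such claim is proposed. The dosed animals share the room, age and sex of those sampled, so a quiet baseline under these conditions is the relevant one.

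The strongest objection is that mutants could produce and clear IL-18 faster while holding similar amounts in tissue. However, the modeller has asked for a starting concentration, and sharing that value does not require sharing a turnover rate. Whole segments also average over compartments, so they only approximate interstitial exposure. Still, cleavage is closely coupled to release, making the mature form a reasonable proxy at the segment level requested. Explant secretion would measure release from injured tissue, which is further from the quantity wanted.

Finally, precursor cleavage during handling could raise both groups towards a common value. Snap-freezing limits this, and extraction is part of what tissue validation covers. Nothing stated suggests that either is inadequate.

Run it as written, and use one shared baseline for each segment that meets the preset equivalence margin. I am reasonably confident that this will give the modeller suitable starting tissue concentrations for the animals you will dose.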